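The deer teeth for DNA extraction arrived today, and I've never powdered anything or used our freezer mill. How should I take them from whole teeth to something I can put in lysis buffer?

Clean each tooth, cut off the root, and mill that, since its cementum and dentine hold far more DNA than enamel. If the teeth are also needed for ageing, reserve that material first.

Scrape off tissue and dirt, wipe with about 0.5% sodium hypochlorite, rinse with DNA-free water and then ethanol, and dry thoroughly. Go lightly, because the cementum is on the outside. Cut roughly 0.5 g into pieces under 5 mm with a rotary disc at low speed, using dust extraction. If chronic wasting disease is possible, check biosafety requirements before cutting.

Have someone show you the nitrogen fill, and use a face shield, cryogenic gloves and good ventilation. Load the pieces and impactor into a dry vial, keeping liquid nitrogen out of it. Precool for 10 minutes, then try two or three 1 minute cycles at about 10 impacts per second, cooling for 2 minutes between. Repeat if it isn't floury. Let the vial warm before opening to avoid condensation.

Digest 50 to 100 mg in 1 mL of 0.5 M EDTA, pH 8, with about 0.25 mg/mL proteinase K, rotating overnight at 37 to 56 °C, then purify on silica. Ordinary tissue buffer won't dissolve the mineral. Freeze the spare powder.

Practise on a spare tooth, include an extraction blank, and wash, briefly bleach, rinse and dry the vial parts between animals.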